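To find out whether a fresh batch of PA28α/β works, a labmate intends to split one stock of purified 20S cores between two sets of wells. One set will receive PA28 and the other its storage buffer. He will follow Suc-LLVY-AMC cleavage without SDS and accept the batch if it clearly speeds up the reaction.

This plan is sound. Cleavage misleads when used to certify PA28 or LMP7 in mouse macrophage gradient fractions, where PA28 knockout has little effect. LMP7 effects also vary between labs and need checking locally. Here, he is adding PA28 to identical purified cores, which it is known to stimulate strongly. He should compare blank-subtracted initial rates in replicate wells, including PA28 without cores to exclude contaminating peptidase activity. If the mixture is clearly faster than cores alone and the activator alone is inactive, he should accept the batch.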